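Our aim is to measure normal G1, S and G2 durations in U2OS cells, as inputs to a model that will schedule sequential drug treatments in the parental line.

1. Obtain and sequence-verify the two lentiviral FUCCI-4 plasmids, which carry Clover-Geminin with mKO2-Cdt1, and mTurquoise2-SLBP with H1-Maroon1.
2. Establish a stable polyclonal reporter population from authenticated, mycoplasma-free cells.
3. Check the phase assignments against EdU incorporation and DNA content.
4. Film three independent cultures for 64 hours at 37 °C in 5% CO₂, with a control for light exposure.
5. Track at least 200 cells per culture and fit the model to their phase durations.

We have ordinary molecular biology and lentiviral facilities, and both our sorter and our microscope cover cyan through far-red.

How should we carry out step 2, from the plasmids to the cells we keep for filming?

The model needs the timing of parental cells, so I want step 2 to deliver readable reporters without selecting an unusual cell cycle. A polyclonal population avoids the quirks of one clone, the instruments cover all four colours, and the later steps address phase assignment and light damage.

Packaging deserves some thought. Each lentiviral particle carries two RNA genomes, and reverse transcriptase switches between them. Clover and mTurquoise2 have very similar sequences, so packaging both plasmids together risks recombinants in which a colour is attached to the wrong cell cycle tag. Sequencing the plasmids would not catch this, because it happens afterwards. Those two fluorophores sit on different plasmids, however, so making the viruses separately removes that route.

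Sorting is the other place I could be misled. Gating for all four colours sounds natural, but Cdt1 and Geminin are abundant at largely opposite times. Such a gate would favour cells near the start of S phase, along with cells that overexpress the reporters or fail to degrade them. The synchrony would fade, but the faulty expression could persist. H1-Maroon1 would offer a steady marker to sort on, but what would it cost the cells to carry it? The other reporters are fragments chosen for their degradation signals. This one is a linker histone that binds chromatin throughout the cycle, so continuous extra expression could slow proliferation. Every cell in the pool would share that burden, and correctly labelled but lengthened phases would give the model the wrong drug schedule. Its purpose is to show mitotic condensation, which we can do without, since the other three separate G1, S and G2 and rounding reveals mitosis.

I would therefore cut out H1-Maroon1 first and verify the new construct. Then I would make each virus in its own dish, transduce at low multiplicity, and sort a large pool from a growing culture, taking cells with moderate turquoise plus either Clover or mKO2. After a short expansion to lose synchrony, I would freeze stocks for filming. Alongside step 3, I would confirm that they double at the same rate as the parental line.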